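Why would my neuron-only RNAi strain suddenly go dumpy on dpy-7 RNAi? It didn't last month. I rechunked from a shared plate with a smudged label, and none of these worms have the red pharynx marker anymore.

You almost certainly chunked the wrong strain, or a mixed plate that another strain has taken over. dpy-7 acts in the hypodermis, so Dpy worms mean RNAi is working outside neurons. Assuming yours is the usual sid-1 mutant with neuronal rescue, simply losing or silencing the transgene would remove the red pharynx but leave the worms resistant. Losing both the marker and the resistance points to worms with wild-type sid-1.

I'd discard these and thaw your frozen stock, or reorder it. If you still have last month's clearly labeled plate, chunk that too, even if it's starved. Then check the replacement:

- Single out five to ten worms with red pharynxes and check their progeny. All should be red if the transgene is integrated.
- Put L4s on dpy-7 RNAi and empty vector, with N2 alongside, and score their adult progeny after four to five days at 20°C. N2 should go Dpy on dpy-7, while your strain stays essentially normal.
- If the result is ambiguous, genotype sid-1. A point mutation such as pk3321 needs sequencing or an allele-specific assay, because band size won't distinguish it.

Repeat any experiments done since the rechunk, as those knockdowns were probably systemic. Freeze several vials of the verified strain, and warn whoever shares that plate. Label the base of new plates, since lids get swapped.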